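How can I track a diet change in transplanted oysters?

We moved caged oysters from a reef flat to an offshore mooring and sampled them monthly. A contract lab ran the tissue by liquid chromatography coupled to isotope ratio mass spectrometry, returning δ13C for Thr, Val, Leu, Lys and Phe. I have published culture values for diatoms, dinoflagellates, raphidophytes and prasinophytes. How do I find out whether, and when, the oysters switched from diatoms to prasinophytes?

Your lab's list has no isoleucine, and that is what keeps your two target groups apart. On your five amino acids, expect their cultures to overlap, whereas a panel missing only Lys still resolves all four groups. Monthly sampling cannot repair overlapping references, so a real switch could vanish or noise could look like one.

Ask whether Ile can be quantified from the existing runs or leftover tissue, and confirm that your values are calibrated comparably to the library's.

Meanwhile, measure the problem, as the evidence rests on a single culture collection. Run linear discriminant analysis on the cultures with and without Ile. For each run, use centred values, meaning δ13C minus that sample's mean across the included amino acids. Inspect the diatom and prasinophyte cells of both cross-validated confusion matrices.

If those groups blur and Ile is unobtainable, give up dating the switch from source labels. Compare individual centred amino acids across months instead, starting with Phe, Thr and Lys. That can reveal a change, although it cannot name the algae responsible.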